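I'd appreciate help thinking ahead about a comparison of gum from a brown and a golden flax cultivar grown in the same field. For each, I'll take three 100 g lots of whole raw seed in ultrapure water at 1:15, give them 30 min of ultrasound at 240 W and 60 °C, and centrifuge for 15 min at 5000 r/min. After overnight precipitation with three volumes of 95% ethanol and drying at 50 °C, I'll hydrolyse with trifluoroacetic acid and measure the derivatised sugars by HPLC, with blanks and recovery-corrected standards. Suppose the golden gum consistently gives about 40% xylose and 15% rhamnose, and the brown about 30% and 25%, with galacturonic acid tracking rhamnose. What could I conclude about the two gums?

Water extraction relies on the gum being accessible without breaking open the tissue. Whole flaxseed meets that condition, because its mucilage sits in the outermost seed-coat cells. Ultrasound can shorten chains and release some other material, but shortening barely changes sugar composition, and intact seeds limit contamination from the interior. Explaining opposite ten-point shifts would require substantial, cultivar-specific destruction or contamination, which is unlikely under these conditions. Similar yields and glucose contents would be further reassurance.

Trifluoroacetic acid hydrolysis works best on readily cleaved neutral polysaccharides. Flax gum contains both a neutral arabinoxylan and an acidic rhamnogalacturonan, whose galacturonic acid to rhamnose bonds resist cleavage. Free-sugar standards do not correct for incomplete release, so the acidic fraction may be underestimated. However, both gums contain the same kinds of linkage, and the xylose to rhamnose ratios are about 2.7 and 1.2. Relative recovery would have to differ more than twofold between cultivars to erase that contrast, which is implausible with identical hydrolysis.

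The supported conclusion is that the golden cultivar's gum is proportionally richer in neutral arabinoxylan, while the brown cultivar's is richer in acidic rhamnogalacturonan. Galacturonic acid tracking rhamnose strengthens that reading. The percentages describe recovered sugars rather than exact polymer fractions or amounts per seed. The finding applies to these two cultivars in this field, and does not establish a general effect of seed colour.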